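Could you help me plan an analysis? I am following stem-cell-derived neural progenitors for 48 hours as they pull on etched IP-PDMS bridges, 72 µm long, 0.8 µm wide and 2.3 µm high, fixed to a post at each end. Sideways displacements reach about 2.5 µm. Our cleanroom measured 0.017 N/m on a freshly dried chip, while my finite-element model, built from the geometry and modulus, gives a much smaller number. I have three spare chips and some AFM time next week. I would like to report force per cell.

Spend that AFM time measuring submerged bridges, because neither of your present numbers is safe to use.

Slender IP-PDMS bridges can drop to about a sixth of their dry stiffness simply on being immersed, so the cleanroom value could inflate every force sixfold. Your simulation probably errs in the opposite direction. Without prestress, finite elements can fall about threefold below the wet stiffness, and the simple bending formula about eightfold. Tension from shrinkage, partly released in liquid, would explain this, but that remains a hypothesis.

I would proceed in this order.

1. Use 0.017/6, or about 0.003 N/m, for planning only. The divisor depends on the design and etch, so mark any forces based on it as provisional.
2. Find bridges close to a spare chip's edge, or print some there. Stand the chip at 90° so that the probe presses in the cells' pulling direction.
3. Fit a calibrated tipless cantilever with k_c between about 0.001 and 0.009 N/m.
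4. Under liquid, ramp slowly against rigid substrate and then against a bridge's centre. With S as the first slope divided by the second, and θ as the cantilever tilt, calculate k = k_c/[(S − 1)cos²θ].
5. Repeat in 37°C medium at intervals over 48 hours. Expect little additional change.
6. Extend the curves to 2.5 µm of bridge deflection, since proportionality is not established above roughly 2 nN. Use the measured curve if it bends. Do not apply a stiffening factor from an untensioned model.
7. Take displacements δ from live images and calculate F = kδ for central contacts, which you can treat as point loads. Contacts nearer a post need the higher local stiffness.
8. Exclude bridges shared between cells and those that fail to spring back.

Several nanonewtons per cell would be plausible. If your mean comes to several tens, revisit the calibration before interpreting it.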